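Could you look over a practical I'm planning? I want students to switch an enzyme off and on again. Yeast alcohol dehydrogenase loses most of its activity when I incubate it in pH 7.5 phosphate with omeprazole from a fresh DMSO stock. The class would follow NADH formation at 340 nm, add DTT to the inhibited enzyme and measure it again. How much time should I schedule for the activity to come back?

Run a pilot before promising any recovery, because the activity may never return. DTT reverses the disulfide made by acid-activated omeprazole, but your drug never encounters acid. At neutral pH it can leave a cysteine adduct that withstands reduction, probably a thioether at carbon 2 of the benzimidazole.

Start one reaction and move portions into 5 mM DTT when about three quarters, half and a fifth of the activity remain. Keep assaying these, the original mixture and a solvent control. Judge each portion against its own activity at the moment of transfer. One that holds at half will soon look much better than the original mixture, although DTT has merely quenched the remaining drug. Only a climb counts as reactivation.

Also count thiols with Ellman's reagent in SDS before and after 15 minutes of reduction, spinning, desalting and remeasuring protein first. If thiols and activity both stay down, choose another inhibitor for the class. This behavior has been examined in very little beyond a single enzyme, so let your pilot decide.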